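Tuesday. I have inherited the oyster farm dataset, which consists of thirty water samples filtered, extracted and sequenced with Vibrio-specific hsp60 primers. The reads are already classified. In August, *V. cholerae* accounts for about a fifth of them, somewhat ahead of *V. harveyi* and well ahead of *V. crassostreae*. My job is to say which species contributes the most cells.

I can't rank cells from these reads yet. *V. cholerae*, like *V. vulnificus*, is probably overrepresented, roughly twofold at this share. Both have hsp60 on each chromosome, but primer affinity may matter too, so halving won't calibrate anything. That expectation rests on limited evidence. I'll extract and sequence an even mixture of counted cells, calculate each species' efficiency as read share over cell share, divide the field shares by those efficiencies and rescale to 100%. Uneven mixtures will test the correction. Meanwhile, I'll mark that fifth as a probable overestimate.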